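Low colony counts from Candida lacking the enzyme Cht3 look, at first glance, like poor growth. In fact these yeast fail to cut the wall between mother and daughter in rich broth, and an entire cluster founds one colony. My note to myself is that counting joined things says little about how much is there.

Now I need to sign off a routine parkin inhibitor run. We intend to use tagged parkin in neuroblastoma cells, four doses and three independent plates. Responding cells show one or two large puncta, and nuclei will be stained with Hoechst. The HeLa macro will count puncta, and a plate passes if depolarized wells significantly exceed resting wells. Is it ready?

Here too I'd be counting assemblies, which hide their contents. A punctum is my colony, and parkin my yeast. Partial inhibition can leave it smaller and fainter but present, so every plate could pass while an active compound looks inert. Changing the medium separates the yeast, but I have no such fix for puncta.

I'll amend the analysis first. The main readouts will be total punctum area per cell and mean punctum intensity divided by the same cell's remaining cytoplasmic intensity. I'll check that the macro doesn't reject big objects, add submaximally stimulated wells that should read midway, and fix these choices before seeing any inhibitor results.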